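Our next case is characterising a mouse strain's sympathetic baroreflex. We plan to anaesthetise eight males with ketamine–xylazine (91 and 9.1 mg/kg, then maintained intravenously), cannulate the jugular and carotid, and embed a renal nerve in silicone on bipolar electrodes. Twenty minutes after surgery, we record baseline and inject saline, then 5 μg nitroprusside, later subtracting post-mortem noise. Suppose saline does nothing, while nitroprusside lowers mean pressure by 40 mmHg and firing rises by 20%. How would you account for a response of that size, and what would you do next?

A 20% rise over 40 mmHg is an average gain of 0.5% per mmHg. An intact conscious reflex would be expected, very roughly, to raise renal nerve activity by half to double or more. The stimulus is ample, since 5 μg in a 25 g mouse is 200 μg/kg, and the reflex acts within seconds, fast enough to follow the fall. The inert saline injection argues against a volume artefact.

The main concern is the anaesthetic. Xylazine is an α2 agonist that, like clonidine, suppresses central sympathetic outflow, the very output being measured. A dose of 9.1 mg/kg is fully active and lasts for tens of minutes or longer. With intravenous maintenance, the twenty-minute wait provides no washout. A two- to fourfold reduction in response is plausible and would account for most of the shortfall.

The reflex may also run out of range. If anaesthesia lowers resting pressure from roughly 105 to 70 mmHg, nitroprusside takes it to about 30. Much of that fall lies below the pressure at which baroreceptors are already unloaded, and brainstem perfusion may suffer. The 20% would then represent the remaining headroom to a depressed plateau, and would not measure the slope.

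Noise could dilute the percentage, but disguising a doubling as 20% would require about four-fifths of the baseline to be noise. That is unlikely after post-mortem subtraction if clear bursts are present.

The likeliest reading is a functioning reflex blunted by ketamine–xylazine and tested near its ceiling, so the result does not show that the strain has a weak baroreflex. The next step is to implant electrodes and catheters under isoflurane and record in conscious mice after roughly two to three days, alongside a reference strain. Graded nitroprusside and phenylephrine ramps will give the full curve's range, midpoint and maximum gain, with hexamethonium confirming postganglionic activity. Repeating the curve under ketamine–xylazine in the same animals would measure the anaesthetic's contribution.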